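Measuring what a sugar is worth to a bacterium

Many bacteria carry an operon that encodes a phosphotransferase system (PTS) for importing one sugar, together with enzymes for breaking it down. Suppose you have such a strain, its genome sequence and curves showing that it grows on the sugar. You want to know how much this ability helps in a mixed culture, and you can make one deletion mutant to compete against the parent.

Map the pathway, and delete in frame the first pathway-specific enzyme after uptake that has no likely substitute in the genome. Removing the transporter is less dependable, because PTS specificities overlap. A second system may keep feeding the intact enzymes, hiding most or all of the sugar's value. For L-sorbose in E. coli, this means choosing the reductase gene sorE over the transporter genes sorAM. The supporting evidence is narrow, so verify your own block by incubating washed cells for about 72 hours on the sugar alone, beside parent and no-carbon controls.

An enzyme mutant may be harmed by the sugar, plausibly through trapped sugar phosphate. Measure this separately by dividing its growth-curve area in broth with sugar by its area without. Allowing for replicate variation, a ratio above one suggests continued use, and a ratio below one indicates inhibition. If it is inhibited, seek a harmless concentration that still benefits the parent.

Confirm normal glucose growth and complementation, then compete the strains with and without sugar. Where inhibition remains, attribute the disadvantage to lost nutrition and sensitivity together.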